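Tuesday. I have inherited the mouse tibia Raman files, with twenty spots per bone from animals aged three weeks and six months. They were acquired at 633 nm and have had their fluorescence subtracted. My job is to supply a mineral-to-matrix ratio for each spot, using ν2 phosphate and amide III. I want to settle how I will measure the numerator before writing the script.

My instinct is to integrate, but the shoulder at 380–410 cm⁻¹ comes from matrix. I would be putting protein into the numerator, flattering the youngest bones most. I cannot rest my baseline there either, because that would slice off phosphate.

The shoulder needs its own component, then. I will fit five non-negative Gaussians across 375–500 cm⁻¹, tying one near 392 and seeding four at 420, 430, 450 and 460, with their widths restrained. Only those four areas go into my numerator. If the residuals show structure around the shoulder, I will revisit my constraints.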